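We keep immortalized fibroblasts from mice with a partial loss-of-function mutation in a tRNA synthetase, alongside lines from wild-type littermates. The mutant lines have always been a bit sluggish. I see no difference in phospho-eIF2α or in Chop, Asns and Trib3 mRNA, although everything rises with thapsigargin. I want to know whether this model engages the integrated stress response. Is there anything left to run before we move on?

Yes, run a reporter for ATF4 translation. A permanent, mild defect may produce a response too faint for your blots and transcripts, especially once cells adapt. Detecting the surge from thapsigargin doesn't show that you could detect this.

1. Introduce a red fluorescent protein following the two ATF4 upstream open reading frames, with GFP driven separately by an identical promoter as the internal reference. Transduce fewer than half the cells and use matching sort gates.
2. Give each line vehicle or ISRIB, which counteracts the response. Start from 500 nM for 24 hours, and verify reporter induction with overnight 250 nM thapsigargin. Titrate both for your fibroblasts.
3. Acquire at least 5,000 single cells per sample by flow cytometry on each of four days. Divide each median red/green ratio by that day's wild-type vehicle median.
4. Repeat with blue-tagged wild-type synthetase or the tag alone, gating on blue cells.

Call the response active if independent mutant lines stay above 1 and both ISRIB and the synthetase bring them toward wild type. Support for this assay is narrow and may not extend to fibroblasts. Make sure loss of green doesn't explain the ratio, and seek confirmation by ribosome profiling if you can.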